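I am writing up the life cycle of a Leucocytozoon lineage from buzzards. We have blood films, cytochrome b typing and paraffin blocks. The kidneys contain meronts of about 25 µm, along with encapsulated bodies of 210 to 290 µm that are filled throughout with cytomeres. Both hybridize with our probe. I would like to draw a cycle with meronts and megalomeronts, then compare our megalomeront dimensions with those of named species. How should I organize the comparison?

First establish whether those capsules are vessel walls, by combining alpha-smooth muscle actin staining with a search for vascular anatomy. Your small meronts could produce bodies of that size simply by crowding into a vessel, and they would hybridize just as well. You would then be drawing an unproven stage and comparing vessel diameters with parasite diameters.

1. Prepare consecutive 2 µm sections for actin, H&E and hybridization. Include a separate Haemoproteus probe if there is coinfection.

2. Heat the actin slide in citrate, pH 6, for 20 minutes at 97 °C. Begin with antibody 1A4 at 1:500 for 30 minutes, tuning the dilution on normal renal vessels in that section. Note any positive muscle layers or pericytes at the wall.

3. Look for an inner lining of flat to cuboidal cells. It can resemble epithelium, so be careful in kidney.

4. Trace branches and capillary connections, and look for erythrocytes enclosed by an intact wall. Blood can enter after rupture, and capsular myofibroblasts can label for actin, so insist on several matching signs.

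5. See whether the contents resolve into poorly separated meronts with their own cytomeres, usually paler at the edge and darker centrally.

6. Follow each body through more levels, looking for a greatly enlarged host nucleus. This central body marks Leucocytozoon megalomeronts, although those of Haemoproteus lack it.

Only bodies occupying one enlarged cell with a central body belong in your megalomeront comparison. Where labeling and anatomy indicate a vessel, describe an intravascular meront cluster, list its diameter separately, and mention obstruction or inflammation. Leave anything else unstaged.

If no megalomeront is confirmed, mark that stage as not demonstrated in your diagram. Support for these criteria is slim and comes from owls, so illustrate your serial sections. Avoid drawing how clusters form, because that remains unknown.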